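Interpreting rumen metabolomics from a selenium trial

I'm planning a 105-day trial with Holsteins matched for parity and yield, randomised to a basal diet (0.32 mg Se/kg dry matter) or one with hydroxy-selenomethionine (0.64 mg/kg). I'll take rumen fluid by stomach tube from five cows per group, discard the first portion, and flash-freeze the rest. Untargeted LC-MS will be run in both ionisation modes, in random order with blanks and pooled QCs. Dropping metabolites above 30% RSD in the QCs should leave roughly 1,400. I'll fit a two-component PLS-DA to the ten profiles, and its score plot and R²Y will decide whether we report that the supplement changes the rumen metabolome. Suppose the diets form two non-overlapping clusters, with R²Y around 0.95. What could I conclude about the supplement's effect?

I start with what could differ in the samples besides rumen metabolism. The stomach tube can bring in saliva and reach different depths, but discarding the first portion limits contamination, and the remainder should mostly add scatter unless the groups are sampled differently. Tubing leachates and cell lysis on freezing should affect both diets alike. The supplement or its breakdown products could appear directly, but at an extra 0.32 mg Se/kg I'd expect a few features at most.

Then I consider what PLS-DA does with that scatter. It is given the diet labels and searches 1,400 variables for combinations that reproduce them. Ten centred profiles span only nine dimensions, so essentially any split into two groups of five can be separated. Even with no effect, about 70 metabolites would be expected to reach p < 0.05, and two components can readily combine such chance differences into clean clusters with R²Y above 0.9. This is easily large enough to explain the entire result. The QC filter doesn't help, because real differences between individual cows pass it perfectly well.

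So I could conclude essentially nothing about the supplement from those clusters and an R²Y of 0.95, since shuffled labels would probably look just as convincing. I'd change the decision rule to cross-validated Q², leaving out whole cows and repeating any scaling or selection within each fold. I'd compare it with all 126 distinct five-versus-five splits, or only the permitted swaps if randomisation was within pairs. I'd report an effect only if the true labels stood out, remembering that a negative result with five cows per group would leave modest effects possible.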